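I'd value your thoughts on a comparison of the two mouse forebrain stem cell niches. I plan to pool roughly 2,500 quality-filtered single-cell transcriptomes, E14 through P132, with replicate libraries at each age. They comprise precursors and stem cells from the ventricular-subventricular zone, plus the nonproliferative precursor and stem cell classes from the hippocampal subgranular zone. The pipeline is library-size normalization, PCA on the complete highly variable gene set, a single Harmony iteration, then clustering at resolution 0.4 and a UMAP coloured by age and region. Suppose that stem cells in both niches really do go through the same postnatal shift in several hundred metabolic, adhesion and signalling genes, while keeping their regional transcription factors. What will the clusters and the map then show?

You should see cells arranged mainly by developmental stage, with embryonic and perinatal precursors on one side and juvenile and adult stem cells from both niches on the other. Within each stage, the regions will probably form neighbouring or partly overlapping groups.

Several hundred genes moving together should dominate a leading principal component, shifting both lineages the same way. The regional transcription factors and their targets add a separate offset, though resolution 0.4 may not give each region its own cluster. One Harmony iteration is usually a mild correction, so I'd expect the age structure to survive.

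Could the cell cycle genes in your variable set create that age split by themselves? It would have to rest mostly on dividing versus resting cells. But your hippocampal cells are nonproliferative at every age, and the shift you describe involves hundreds of other genes. Cycling ventricular precursors may form their own lobe or cluster, but young and adult cells would separate regardless, with both niches moving in parallel.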